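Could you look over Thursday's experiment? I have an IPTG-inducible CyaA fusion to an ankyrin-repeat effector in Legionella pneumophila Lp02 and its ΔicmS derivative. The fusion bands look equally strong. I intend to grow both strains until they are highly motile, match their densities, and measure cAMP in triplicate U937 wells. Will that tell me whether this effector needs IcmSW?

Your harvest needs to move earlier. On entering stationary phase, the mutant alone destroys DotL, the secretion system's coupling protein. Even adaptor-independent effectors then export poorly, however well your densities and bands match.

On Thursday, give early exponential cultures IPTG for roughly 2.5 hours, and infect with late exponential bacteria before DotL declines. They can already secrete at that age. Run CyaA-RalF alongside your fusion, expecting similar cAMP from both strains. Should the mutant deliver less RalF at equal expression, repeat with younger cultures before interpreting your ankyrin protein.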